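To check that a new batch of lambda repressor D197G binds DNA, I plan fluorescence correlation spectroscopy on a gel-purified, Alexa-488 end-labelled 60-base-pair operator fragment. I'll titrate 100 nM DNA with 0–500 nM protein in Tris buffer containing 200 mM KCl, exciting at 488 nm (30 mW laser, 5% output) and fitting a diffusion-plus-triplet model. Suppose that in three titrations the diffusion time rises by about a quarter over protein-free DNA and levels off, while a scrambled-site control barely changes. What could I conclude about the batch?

A DNA molecule in your sample spends nearly all its time in the dark, binding and releasing repressor, and crosses the focus in roughly a few tenths of a millisecond. A specific complex should last much longer than that, so each crossing reports a bound or free molecule. D197G affects cooperative contacts between dimers and leaves the DNA-binding domain intact, while 200 mM KCl discourages nonspecific binding. Adding a dimer of about 52 kDa to a rod of about 40 kDa could reasonably slow it by a quarter.

During the crossing, the dye can blink through its triplet state, but that takes microseconds, is well separated from diffusion and is included in your model. Free dye would shorten the fitted time, but gel purification should leave little, and its share stays constant through the titration. To mimic binding, protein would have to change these contributions substantially and only with the operator sequence. With the same label on a scrambled control that barely changes, that is unlikely.

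The molecule could also bleach before leaving the focus. Your setting is nominally 1.5 mW before optical losses, which is enough to make some bleaching or saturation plausible. However, bleaching preferentially cuts short the slower crossings, so it would shrink the increase, while saturation affects bound and free DNA similarly. A reading at lower power would matter if you wanted accurate diffusion coefficients, but neither effect explains a sequence-specific plateau.

You could conclude that the batch contains active repressor that binds the operator specifically and saturably. I wouldn't claim that all the protein is active or quote a dissociation constant, since 100 nM DNA is probably above that constant and the curve will largely reflect the amount of active protein added. For checking that the batch binds DNA, the result is sufficient.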